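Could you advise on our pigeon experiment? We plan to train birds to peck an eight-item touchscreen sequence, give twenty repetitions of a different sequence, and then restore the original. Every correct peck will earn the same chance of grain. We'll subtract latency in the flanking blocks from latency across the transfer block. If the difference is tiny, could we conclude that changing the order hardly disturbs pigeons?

Most people would worry that transfer alters the payoff, but your reward odds stay constant. My concern is that one number covers a period during which the subject can change. A strong effect in a small portion fades when combined with an unaffected remainder. Biochemists meet this when an enzyme remodels only the few protein complexes it binds, and a measurement of all the complexes shows nothing.

Your small portion would be the earliest transfer pecks. Human predictions start shifting within two or three repetitions, and probably take similarly long to shift back, raising the baseline. If pigeons do likewise, you could dismiss a substantial disruption.

That is only a suspicion in birds, so plot median correct latency for every repetition. Look for a peak that subsides after each switch. Provisionally, define initial cost as the first two transfer repetitions minus the last two of training. Measure adaptation as early minus late transfer, less the same difference in training, and score recovery in the return block separately.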